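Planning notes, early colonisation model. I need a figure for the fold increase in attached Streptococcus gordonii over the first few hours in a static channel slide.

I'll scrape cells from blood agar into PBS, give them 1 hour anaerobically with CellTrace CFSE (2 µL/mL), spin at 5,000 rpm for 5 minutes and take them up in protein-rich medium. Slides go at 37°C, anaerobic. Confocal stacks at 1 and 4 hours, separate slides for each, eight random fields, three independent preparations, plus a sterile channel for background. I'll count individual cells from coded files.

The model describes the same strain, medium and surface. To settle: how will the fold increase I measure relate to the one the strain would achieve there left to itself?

The label could separate the two figures by slowing growth or by fading until cells are missed. Assuming the usual 5 mM stock, I'm using 10 µM CFSE with 0.2% DMSO, an ordinary loading dose that bacteria generally tolerate. Exposure ends before attachment begins, since the spin removes most free dye and protein in the medium quenches the rest. Any modest effect on initial sticking is shared by both time points and largely cancels in the ratio.

Each division halves the signal. At roughly one doubling an hour, after some lag, I expect perhaps two to four divisions by 4 hours, leaving cells 4 to 16 times dimmer. That would distort total fluorescence, but I'm counting cells, and brightly loaded ones should still stand clear of background. I'll choose imaging settings with the dimmer 4-hour cells in mind.

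For each preparation, I'll divide the mean count at 4 hours by that at 1 hour. This should approximate, within experimental scatter, the fold increase the same inoculum would achieve there unlabelled, so I can use it without correction.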